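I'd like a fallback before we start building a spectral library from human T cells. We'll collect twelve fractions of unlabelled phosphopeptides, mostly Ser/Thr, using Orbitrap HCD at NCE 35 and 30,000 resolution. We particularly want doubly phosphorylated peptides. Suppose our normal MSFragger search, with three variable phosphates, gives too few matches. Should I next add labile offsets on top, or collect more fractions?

Before doing either, consider how much of your search describes something the detector rarely sees. If a group usually detaches during analysis, enumerating every place it might have stayed supplies little evidence. All those alternatives probably make the score threshold harder to reach, too.

At your energy most phosphates detach, and doubly phosphorylated candidates come in many positional forms. Adding offsets would help, but keeping those forms would leave the library smaller than necessary, and you might spend sample replacing spectra you already had.

Try offsets in place of the variable phosphate. Around NCE 35, expect some 15% more matches than with both together, an advantage that fades by NCE 25. Your doubly phosphorylated peptides need no exception, because their total added mass can identify the sequence. In labile mode, enter 0, 79.96633, 159.93266 and 239.89899 for S, T and Y, enable delta mass localization, and use −18.01056 as the fragment remainder. Report shifts as variable modifications and filter to 1% FDR. Since the search can't place multiple sites, finish with PTMProphet in lability mode, omitting its phosphoric acid neutral loss.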